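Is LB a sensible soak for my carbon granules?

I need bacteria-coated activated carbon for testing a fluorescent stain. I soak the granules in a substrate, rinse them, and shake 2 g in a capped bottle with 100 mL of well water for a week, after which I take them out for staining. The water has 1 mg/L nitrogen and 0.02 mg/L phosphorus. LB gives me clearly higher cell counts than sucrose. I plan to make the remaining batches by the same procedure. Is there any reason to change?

No, keep using LB. A bottle result misleads when it is used to choose a substrate for a column fed continuously with fresh water. There, nitrogen and phosphorus keep arriving, and adsorbed sucrose can overtake a complete medium. Adding minerals to a batch can have the same effect.

Your granules, however, spend the entire week in a single 100 mL portion of well water, and the remaining batches will too. Their mineral supply is concentration × volume ÷ dry mass, which comes to 0.05 mg nitrogen and 0.001 mg phosphorus per gram. Consuming a typical preload of 10 mg substrate carbon takes roughly 1.2 mg nitrogen and 0.26 mg phosphorus. Even allowing for that estimate being generous, sugar-fed cells would run out early. LB supplies both elements itself, so its lead makes sense and applies directly to your preparation.

Soak, rinse and incubate as planned. Include a bottle of unsoaked granules, sonicate all samples the same way, and express counts per dry gram to confirm that each batch is well colonised.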